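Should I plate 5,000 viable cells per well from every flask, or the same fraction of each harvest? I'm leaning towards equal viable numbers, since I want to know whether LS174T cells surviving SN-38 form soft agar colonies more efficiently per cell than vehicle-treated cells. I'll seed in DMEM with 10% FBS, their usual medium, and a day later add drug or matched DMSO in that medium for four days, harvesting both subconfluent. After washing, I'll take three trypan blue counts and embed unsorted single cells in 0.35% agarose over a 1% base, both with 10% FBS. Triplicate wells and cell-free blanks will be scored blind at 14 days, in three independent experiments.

SN-38 does more than kill. It leaves some cells enlarged and arrested with intact membranes, and trypan blue will count these as viable. That could lower colony formation in the treated arm, but they are survivors, and the question concerns the average surviving cell. Including them is therefore appropriate, although the result would not describe a proliferating subset on its own. Drug carried into the agarose could also suppress growth, but washing and dilution should leave very little, and any lingering DNA damage belongs to the phenotype being measured.

Serum feeds the cells, but it also binds some drug and drives the replication that makes SN-38 toxic. I would worry if its concentration changed along the way, since starvation or refeeding could then shape the comparison. Here it stays at 10% from routine culture to both agarose layers. DMSO is matched, and harvesting both arms subconfluent keeps the faster-growing controls from being handicapped by crowding.

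Detaching and washing remove floating cells, most of them dead, so the population tested is the adherent survivors, which seems the intended one. LS174T cells make mucin and tend to clump, and embedded clumps could pass for colonies, but the plan specifies single cells, and three counts give ample opportunity to see aggregates. Warm agarose is a stress both arms share. The 1% base keeps cells off the plastic, where they could grow by attachment, while blanks reveal precipitates and blind scoring limits wishful counting of borderline objects.

That leaves the denominator. The same fraction of each harvest would put far fewer treated cells in each well, mixing cell loss and growth arrest with colony-forming ability. Dividing by cell number afterwards would not undo the difference in density, which affects how well cells condition their surroundings. Equal fractions would suit a question about total colony-forming cells left per flask, whereas equal viable numbers measure efficiency per cell directly, with three independent experiments to show whether a difference repeats.

I would plate 5,000 viable cells per well from every flask and run the experiment as described.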